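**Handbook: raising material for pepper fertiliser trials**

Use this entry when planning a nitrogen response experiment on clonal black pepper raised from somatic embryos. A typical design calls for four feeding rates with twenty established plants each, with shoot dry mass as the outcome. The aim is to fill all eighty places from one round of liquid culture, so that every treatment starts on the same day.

1. Build up embryos in darkness at 25°C on hormone-free Schenk and Hildebrandt (SH) medium with 1% sucrose. They hardly increase in 3% glucose.
2. Change to 3% glucose for conversion, because this decides whether the trial fills. The customary 3% sucrose gives weak taproots and costs about half the plants at hardening, even with a rooting passage. Glucose gives stout, branched taproots and few losses. This is established in Karimunda and Sreekara, and is a sensible default for other cultivars.
3. Shake about 50 mg of embryogenic mass, torpedo stage onward, in 50 mL of hormone-free SH with that glucose (pH 5.8) per 250 mL flask. Give 16-hour days, and renew the liquid on day 15 to replenish nutrients.
4. Pot on day 30 in 1:1 sand and potting soil, since well-rooted plantlets need no further passage. Keep them under moistened clear bags for 15 days at 25 ± 2°C to limit drying.
5. Randomise eighty hardened plants from this batch among the four nitrogen rates and begin feeding.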